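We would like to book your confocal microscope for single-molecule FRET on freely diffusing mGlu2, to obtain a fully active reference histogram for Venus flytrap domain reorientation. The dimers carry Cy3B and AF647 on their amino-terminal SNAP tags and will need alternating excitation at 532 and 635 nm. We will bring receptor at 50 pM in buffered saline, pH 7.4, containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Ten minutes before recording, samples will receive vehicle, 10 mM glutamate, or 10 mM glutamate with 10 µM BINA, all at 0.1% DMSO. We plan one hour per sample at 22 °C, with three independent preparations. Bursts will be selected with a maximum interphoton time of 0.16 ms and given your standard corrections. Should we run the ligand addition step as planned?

For a fully active reference, what matters most is whether your ligands hold nearly all the dimers in the reoriented state. Glutamate at 10 mM is far above the concentration needed to fill the binding sites, but occupied mGlu2 can still move between resting and active arrangements. Glutamate alone could therefore give a histogram short of the endpoint. Your third condition provides for this, since BINA binds the transmembrane domain and stabilises the active receptor.

That depends on the transmembrane domain remaining functional in detergent. A harsh detergent could weaken its coupling to the flytraps, but dilute LMNG with CHS and GDN is a mild, sterol-rich environment well suited to such receptors. I see little reason to expect serious deterioration in seventy minutes at 22 °C. BINA is hydrophobic, and some will enter the micelles, although 10 µM gives a generous margin over its submicromolar potency and the detergent concentration is low. Your comparison with glutamate alone will show whether it adds a shift.

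Depletion by the receptor is negligible at 50 pM, where even BINA is in 200,000-fold excess. Ten minutes should be ample for binding at these concentrations, and the domain movements are much faster. DMSO is low and matched across samples, so it cannot readily explain a difference between them. Glutamate added as the free acid could lower the pH, but the usual neutralised stock avoids that. Bleaching should not build up appreciably over the hour, because fresh molecules continually diffuse through a tiny illuminated volume, and alternating excitation lets us exclude those without a working acceptor.

I expect glutamate to move the population towards lower FRET, and BINA to move it further. I am fairly confident that this will give a good practical endpoint for flytrap reorientation, though the histogram will not itself measure G protein activation. Please run the additions as planned on all three preparations, and use glutamate plus BINA as your fully active reference.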